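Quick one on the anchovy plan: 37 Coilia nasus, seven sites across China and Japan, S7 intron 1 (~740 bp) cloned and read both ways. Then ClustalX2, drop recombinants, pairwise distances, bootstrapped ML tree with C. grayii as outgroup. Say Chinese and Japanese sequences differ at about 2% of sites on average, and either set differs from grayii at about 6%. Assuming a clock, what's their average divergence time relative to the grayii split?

It's about one third as old as the grayii split. Under a clock, distance is proportional to time since common ancestry, so the ratio is 2/6 and the substitution rate cancels out.

With a non-coding intron I'd briefly consider whether repeated hits have hidden changes, but that becomes serious at much larger distances than these. A Jukes–Cantor correction takes 2% to about 2.03% and 6% to about 6.25%, which moves the ratio from 0.33 to 0.32. Realistic variation in rate among sites would lower it only slightly more. You're looking at roughly 15 and 44 differences across 740 bp, so chance variation in those counts outweighs the correction, and saturation won't trouble the distances or the tree.

I'd report the average Chinese–Japanese sequence divergence time at this locus as roughly a third of the nasus–grayii divergence, with an interval from bootstrapping sites. For scale, each million years assigned to the grayii split by a calibration would correspond to about 330,000 years for your Chinese–Japanese comparison.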